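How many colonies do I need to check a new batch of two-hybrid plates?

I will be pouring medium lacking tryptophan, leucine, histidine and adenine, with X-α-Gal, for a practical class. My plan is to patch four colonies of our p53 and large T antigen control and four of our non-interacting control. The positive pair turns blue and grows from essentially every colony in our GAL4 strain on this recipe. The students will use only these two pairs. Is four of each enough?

A quick four-colony test can wrongly declare that two proteins do not bind. That happens when only a minority of co-transformants activates the reporters, as with BEAF-32B and Pbro under histidine and adenine selection. With a responding fraction p, all n picks fail with probability (1 − p)^n, which is about 80% for four colonies at one in twenty. For an unfamiliar pair, you would want about 100 separate colonies and matching empty-vector controls before believing a negative.

Your positive pair, however, responds in essentially every colony in the very strain and recipe you are using. Four unlucky picks are not a realistic explanation for a blank plate, so the normal check does the job.

1. Take four fresh, well-separated colonies of each control from medium lacking tryptophan and leucine.
2. Patch them lightly on a plate from the new batch. Heavy smears can be mistaken for growth.
3. Patch the same colonies on medium lacking only tryptophan and leucine, to show that the cells are alive and carry both plasmids. Include a reporter plate from a good batch if you have one left.
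4. Incubate at 30 °C for your usual time, typically three to five days.
5. Look for blue growth from the positive pair and no growth from the negative pair on the new plate.

If the positive patches grow on the plasmid-selection plate but fail on the new reporter plate, treat that as a real fault and go through the recipe, using the old batch to distinguish bad plates from a bad stock. If they grow but stay white, check the X-α-Gal. If the negative pair grows, check the dropout mix and the identity of the cultures.

If both controls behave, four of each is enough, and you should release the plates to the class.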